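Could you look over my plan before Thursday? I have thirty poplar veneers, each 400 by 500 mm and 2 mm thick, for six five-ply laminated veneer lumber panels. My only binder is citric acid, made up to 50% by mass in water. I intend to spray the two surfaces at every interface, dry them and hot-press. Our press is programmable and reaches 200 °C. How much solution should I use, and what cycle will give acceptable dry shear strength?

Spray just one surface at each interface, and press it against untreated wood. This matters more than fine adjustments to the cycle, because poplar coated equally on both sides of a joint is liable to severe delamination. Citric acid forms esters with the lignin and carbohydrates, so the wood itself does the sticking, and extra coating cannot be counted on to help.

1. Sort the veneers into sets of five, favouring smooth, light sheets for even uptake. Move one from each set away from the spray to serve as the cap.
2. Apply 134 g/m² of solution to the upper side of the remaining four. Your sheets measure 0.20 m², so each should gain 26.8 g, of which 13.4 g is acid. Confirm this on a balance and shield the undersides.
3. Label the sprayed sides, then give the veneers six hours in a 60 °C oven.
4. Build each stack with labels up and grain aligned, finishing with the cap.
5. With the platens at 180 °C, run 5 minutes at 1.5 MPa and 10 minutes at 3.0 MPa. Step down to 1.5 MPa and then 0.5 MPa, for 2.5 minutes each.
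6. Saw the cooled panels, look for open joints and check dry shear against the 1 N/mm² minimum.

Dark brown joints are normal. Expect density to rise by about a quarter, and thickness to swell by roughly a tenth after a day in water. Wet strength needs its own test. Should a ply lift, rule out overspray or a reversed sheet before raising the dose.

Treat this as a workable starting recipe. The warning about two coatings rests on qualitative evidence, and its cause is unsettled. With more veneer, you could separate quantity from placement by making replicates with 26.8 g on one side, 13.4 g of solution on each and 26.8 g on each, all dried and pressed alike.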